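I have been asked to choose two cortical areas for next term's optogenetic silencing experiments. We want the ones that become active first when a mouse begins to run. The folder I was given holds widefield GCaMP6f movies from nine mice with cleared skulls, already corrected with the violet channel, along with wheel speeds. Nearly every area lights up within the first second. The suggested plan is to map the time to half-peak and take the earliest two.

A latency map will rank whatever brightens first, and that need not be neurons. Blood absorbs light, and through intact skull even calcium-insensitive GFP can brighten rapidly as running begins, then slowly dim. That would shift both my peak and my half-peak time. The 405 nm correction cannot be trusted to remove it, because violet light is absorbed differently and reaches different depths.

Before naming targets, I need GFP-only mice matched in surgery, expression pattern and optics. I will put them through the same pipeline and compare each area at similar running speeds. Flat corrected GFP traces, early and late, would support our correction. Otherwise, I will estimate GCaMP minus GFP, bootstrap mice and then onsets, and shortlist only areas that clearly exceed the control.

That difference is too approximate to settle close rankings, so I will confirm the order with electrophysiology. Glass windows would also help, since they largely remove the fast artifact, although the slow dimming remains. The evidence for this problem is narrow, so I must measure it here.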